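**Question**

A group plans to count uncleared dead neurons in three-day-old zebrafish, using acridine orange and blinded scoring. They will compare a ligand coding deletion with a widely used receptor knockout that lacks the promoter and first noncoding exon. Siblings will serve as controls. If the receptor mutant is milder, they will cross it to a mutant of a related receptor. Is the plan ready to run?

**Model answer**

The decision to cross treats a block on expression as complete removal. Such blocks often let some product through, and a sensitive process can run on a small fraction of its normal supply. Engineered bacteria illustrate the first point: their T7 promoters go on producing output however much repressor is added, so predictions of full shutdown fail.

Here the coding sequence survives and might be transcribed from another start site. Any resulting receptor would lower the corpse count, making the gene seem less important than its ligand. A stronger double mutant would not resolve matters, since a partial allele can be enhanced by genes in the same pathway or a parallel one.

The plan needs a prior step, because a mild "null" may still contain protein. This is unproven for the fish, but established for Drosophila draper Δ5, which leaves most mushroom bodies normally pruned although a coding null is completely penetrant. The group should blot three-day-old heads. If doubt remains, they should delete the coding region, verify protein loss, and score both alleles beside the ligand mutant and wild type. The cross is warranted only if the verified null stays milder.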